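Material surrounding a target can hide it simply by keeping a reagent out. A greasy inhibitor, for example, may barely affect a transporter held in short, saturated lipids, yet work well in a native-like mixture, possibly because it enters that membrane more easily. The same target thus gives different answers as its surroundings change.

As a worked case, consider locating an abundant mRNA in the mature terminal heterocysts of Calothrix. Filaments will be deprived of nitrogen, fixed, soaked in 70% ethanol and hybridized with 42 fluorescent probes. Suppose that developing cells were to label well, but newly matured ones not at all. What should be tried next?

The two samples enclose their targets differently, so lost signal may mean lost entry. The probe corresponds to the inhibitor and the heterocyst envelope to the membrane, and mature cells risk being written off as silent or unreachable.

An experimenter can exchange lipids, but an envelope may change by itself. In Anabaena, labeling holds until about 20 hours after step-down, fails at 24, and resumes in mature heterocysts by 48, probably because aging envelopes leak.

Whether Calothrix behaves likewise must be tested. Continue sampling, perhaps twice daily for two days beyond the blank, and follow access with a ribosomal RNA probe. Do not presume that returning signal marks new proheterocysts. Classify cells by reduced pigment and envelope thickness, then record the labeled fraction of each class.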